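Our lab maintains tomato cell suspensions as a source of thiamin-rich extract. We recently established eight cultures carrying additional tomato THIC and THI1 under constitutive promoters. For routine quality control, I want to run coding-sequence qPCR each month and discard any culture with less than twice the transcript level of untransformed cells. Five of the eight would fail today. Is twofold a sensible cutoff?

No cutoff on that assay is safe yet, because it pools endogenous and introduced transcripts. In Arabidopsis, this gene pair can lift free thiamin beyond tenfold with little change in either total. The plant apparently lowers its own THIC, which has a riboswitch, and its own THI1, which does not. Support for this is narrow, and tomato cells may differ, so retain all eight while you check.

Sample each culture at a fixed time after subculture, splitting the cells for RNA and chemistry. Target construct-only transcribed regions, require no signal from untransformed cells, and scale results to a modest confirmed overexpressor. Add primers for native-only untranslated regions to reveal any compensation.

Use LC–MS/MS to measure thiamin, thiamin monophosphate, and thiamin pyrophosphate. Treat half the extract with phosphatase, and confirm that its thiamin equals the molar sum of those three forms. Record that total B1 alongside free thiamin.

Base your monthly standard on vitamin yield and transgene-specific signal. Retire a culture as probably silenced when that signal disappears and its metabolites resemble those of untransformed cells.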